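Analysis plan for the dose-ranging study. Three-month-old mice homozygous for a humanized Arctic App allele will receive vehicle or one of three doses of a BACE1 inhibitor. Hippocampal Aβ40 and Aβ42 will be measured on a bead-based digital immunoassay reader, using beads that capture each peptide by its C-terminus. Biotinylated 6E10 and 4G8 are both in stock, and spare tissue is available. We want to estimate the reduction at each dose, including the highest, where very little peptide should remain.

The Arctic substitution falls inside the epitope of 4G8 and outside that of 6E10. This calls for testing both detectors, but it cannot predict the winner. Binding may survive a substitution, and the quantification limit also reflects background, accessibility and truncated peptide forms. On MSD plates, 4G8 is reportedly the more sensitive in young homozygous Arctic brain. That claim has a single source and may not transfer to beads, so our own extracts will decide.

**Preparation.** Spare hippocampi will be homogenized in Tris-buffered saline and centrifuged for an hour at 100,000 g. Pellets will receive three hours in 5 M guanidine. Each fraction will be pooled and split so that both detectors see identical material.

**Titration.** Twofold series will begin at the highest concentration the beads tolerate. We will first try neat soluble fraction and 1:20 guanidine fraction, treating these plate conditions as provisional. Calibrators will contain the same guanidine as the samples, which is 250 mM at 1:20.

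**Selection.** For each peptide separately, we will adopt the detector that remains quantifiable furthest down the series. We will require dilution-corrected values to agree within 20% and spike recovery to fall between 80% and 120%. Recovery is 100 × (spiked result − unspiked result) / concentration added. Curves of synthetic peptide in buffer will not determine the choice, since they lack the tissue's background and mixture of forms.

**Outcomes.** The primary outcome will be each dose group's mean divided by the vehicle mean. The chosen detector may under-read mutant peptide, but a constant proportional loss should cancel among homozygotes. Concentrations will be accompanied by Aβ42/Aβ40, which is unaffected if both peptides share that loss.

**Extensions.** We will not assume cancellation in heterozygotes, where mouse and mutant peptides coexist. Any absolute comparison between genotypes will use sequence-matched calibrators, and older cohorts will require a fresh detector comparison.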